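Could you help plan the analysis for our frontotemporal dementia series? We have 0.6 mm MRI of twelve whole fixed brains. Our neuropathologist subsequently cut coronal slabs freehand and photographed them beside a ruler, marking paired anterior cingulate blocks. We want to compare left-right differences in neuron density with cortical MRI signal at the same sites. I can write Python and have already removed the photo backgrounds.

Your comparison depends on getting depth right separately on each side. Cutting probably nudges one hemisphere ahead of the other while the gap between them changes. One smooth bilateral fit cannot capture that offset, and the resulting misplacement could masquerade as asymmetry.

Segment two 3D hemisphere masks and register every photograph against each. Work in grayscale at 0.6 mm, minimizing summed distances between modality independent neighborhood descriptors with a bounded, gradient-free optimizer. Progress from rigid search to affine alignment to in-plane deformation, using roughly 32 Gaussian radial basis control points. Then reoptimize their in-plane and through-plane movements simultaneously. Leave room for around 7 mm in depth, because a 3 mm restriction can stop short of the correct anatomy.

Map your blocks through T = wT_left + (1 − w)T_right. Try a weight that declines smoothly from one to zero at the midline, adjusting its width until the callosum matches without folds.

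Overlay the gray-white boundaries throughout. A different gyral pattern suggests incorrect depth, and local size changes far beyond 10% deserve inspection. Blending has only been judged by eye, so quantify error with independent landmarks before interpreting asymmetries.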